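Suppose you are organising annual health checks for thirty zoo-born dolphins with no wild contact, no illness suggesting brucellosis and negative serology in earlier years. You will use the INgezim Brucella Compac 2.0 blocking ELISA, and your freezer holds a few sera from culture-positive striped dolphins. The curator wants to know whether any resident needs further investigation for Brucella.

Most people would begin with a livestock dilution from the kit insert, either 1:5 or 1:10.

**Question 1. If all thirty animals are free of brucellosis, what should you expect from that choice?**

Expect false positives in roughly one in four at 1:5, or seven or eight dolphins. At 1:10, expect about one in fifteen, or two dolphins. Nonspecific or cross-reactive substances in concentrated serum might be obstructing the kit's antibody. Small amounts of real Brucella antibody are an alternative, though a less likely one given these histories.

**Question 2. How should you prepare and score the samples?**

Combine 5 µL of serum with 95 µL of diluent to reach a final 1:20. Run the assay with the kit controls and measure optical density (OD) at 450 nm. Work out percent inhibition as 100 × [1 − (sample OD / negative control OD)], and apply the unchanged 40% cut-off. A well with 80% of the negative control's OD, for instance, would have 20% inhibition and be negative.

The dilution is the decisive step. At 1:20 the spurious reactions drop out, while striped dolphins with culture-confirmed infection remain positive. Going on to 1:40 risks overlooking an infected animal.

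**Question 3. Since the share of infections caught at 1:20 is only approximately known, how can your frozen sera guide the report?**

Run them beside the residents at the same dilution. If one reads negative, hold the report, check the run and repeat it, and turn to another test method if the miss persists. If they all read positive, the assay is recognising known infection in your hands. In that case, release the results with the 1:20 setting marked as provisional, and refer for further investigation any resident that reaches the cut-off.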